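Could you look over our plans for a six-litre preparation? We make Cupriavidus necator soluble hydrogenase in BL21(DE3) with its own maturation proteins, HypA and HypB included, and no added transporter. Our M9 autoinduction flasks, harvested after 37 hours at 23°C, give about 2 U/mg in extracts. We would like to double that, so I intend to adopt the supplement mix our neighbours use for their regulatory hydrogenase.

Their nickel dose may not suit you. IPTG-induced regulatory hydrogenase can respond up to 100 µM even with a permease. Yours should need just 1 µM, with flat or falling activity at 25–100 µM. Findings are mixed across labs and the cause is unresolved, so verify this before scaling up.

Grow triplicates with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, measure growth and U/mg, and select the smallest addition achieving full activity.

For your doubling, co-express the permease HoxN1 and retest. Extra nickel partly offsets missing HypA/HypB, but will not provide that gain.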